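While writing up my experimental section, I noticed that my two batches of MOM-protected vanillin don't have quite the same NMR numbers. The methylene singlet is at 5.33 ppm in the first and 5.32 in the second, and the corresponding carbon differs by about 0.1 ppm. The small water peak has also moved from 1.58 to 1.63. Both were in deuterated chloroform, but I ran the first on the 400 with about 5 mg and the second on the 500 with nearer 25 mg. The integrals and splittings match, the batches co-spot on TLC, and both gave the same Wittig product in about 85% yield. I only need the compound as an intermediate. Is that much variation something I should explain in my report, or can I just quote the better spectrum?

Just quote the better spectrum. Differences of 0.01 ppm in proton and 0.1 ppm in carbon shifts are normal between samples of the same compound and need no explanation. The matching integrals and splittings, the co-spot and the same Wittig result give you ample evidence that the batches are the same.

A fivefold change in concentration can easily move signals that much, as can small differences in temperature, referencing or rounding. The field strength itself doesn't change shifts in ppm. Water moves more because its shift depends on hydrogen bonding, and both values are ordinary for chloroform samples. Leave it out of your peak list.

I would use the 25 mg sample on the 500, provided its lines are sharp, since it should have the stronger carbon spectrum. Take both lists from that sample and give the matching frequencies, normally 500 MHz for proton and 126 MHz for carbon. Reference the solvent signals to 7.26 and 77.16 ppm, then report proton shifts to two decimal places and carbon shifts to one.

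As this is a known compound, compare your values with a published set and cite it. Ideally, give the procedure and yield for the batch whose spectra you quote.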